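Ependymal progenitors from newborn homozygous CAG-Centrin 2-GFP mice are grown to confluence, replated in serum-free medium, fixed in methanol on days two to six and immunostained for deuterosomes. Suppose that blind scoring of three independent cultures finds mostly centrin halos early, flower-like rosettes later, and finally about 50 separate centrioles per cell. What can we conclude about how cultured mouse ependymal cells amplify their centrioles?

We can conclude that these cultured cells amplify their centrioles in an ordered sequence over a few days. Young procentrioles first gather as centrin halos, then grow into flower-like rosettes, and finally separate to give about 50 centrioles per cell. Where the deuterosome stain lies at the centres of the halos and rosettes, it identifies deuterosomes as the platforms on which those groups grow.

The order comes from the way the population changes. Each fixed cell is only a snapshot, but halos giving way to rosettes and then to free centrioles, in three independent cultures scored blind, is good evidence of a progression. The shapes fit that order too. Short procentrioles packed around a small core blur into a ring, become distinguishable as petals when they lengthen, and appear as individual dots after release. Building many at once in this way lets a cell go from two centrioles to dozens, whereas ordinary duplication adds only one beside each parent.

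Since the cells carry extra, GFP-tagged Centrin 2, it is reasonable to ask whether the marker creates the pattern. To do so, it would have to change how many procentrioles start or how they are arranged. Those steps are governed mainly by proteins such as PLK4, SAS-6 and DEUP1, while centrin is incorporated into the distal lumen of centrioles already being built. Surplus centrin can give background or stray aggregates, but these would not account for a timed succession of organised structures. The homozygous mice are also viable, and about 50 centrioles is within the normal range for ependymal cells. The tag is therefore unlikely to have altered either the stages or the count appreciably.

The halo, rosette and release sequence can be taken as the way these cultures build the future basal bodies of their motile cilia.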